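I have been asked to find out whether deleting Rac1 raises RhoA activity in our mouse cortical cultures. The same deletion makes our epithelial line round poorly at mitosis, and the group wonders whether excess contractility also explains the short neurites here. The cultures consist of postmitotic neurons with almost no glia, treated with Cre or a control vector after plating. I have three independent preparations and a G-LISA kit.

Before lysing anything, I should ask whether an average over the dish could hide what I am looking for. That happens in dividing cells, where Rac1 loss can raise RhoA activity specifically in G2. Cells in the other phases dilute the increase, so for our epithelial line I would compare synchronized fractions alongside an asynchronous culture.

These neurons have left the cell cycle, however, and there are too few glia to contribute much protein. There is no G2 population to enrich. Thymidine or a Cdk1 inhibitor would only add drug exposure, so the ordinary comparison is the right one.

I will use cultures matched for age, density and time since feeding, and confirm Rac1 loss by blot. I will lyse them quickly on ice, equalize protein, and run the G-LISA with a buffer blank and a positive control. Matched lysates will give me total RhoA and the ratio of phosphorylated to total myosin light chain. Then I will compare deleted and control neurons directly, counting each preparation as one replicate.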